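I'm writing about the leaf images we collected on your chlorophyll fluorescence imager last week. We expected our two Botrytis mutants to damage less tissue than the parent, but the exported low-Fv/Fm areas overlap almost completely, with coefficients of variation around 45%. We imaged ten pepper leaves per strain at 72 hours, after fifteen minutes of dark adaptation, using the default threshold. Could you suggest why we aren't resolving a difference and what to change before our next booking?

Most likely, variation between leaves is hiding any difference. With a 45% coefficient of variation and ten leaves per strain, you could reliably detect only a reduction of about 60%. Next time, put all three strains on each leaf, rotating positions, and analyse log area with plant and leaf as blocks. Use about twenty leaves of matched age and 5 µl drops of equally counted spores, avoiding major veins.

The default threshold may also be misleading you. Dead tissue fluoresces so weakly that it can be masked as background, shrinking the largest lesions, while a generous cutoff includes stressed but living tissue. Check this first by overlaying the masks on photographs or the raw fluorescence images. Count the dead centres, set one cutoff clearly below healthy tissue (try 0.6 if healthy is near 0.8), and export again. If the strains separate, you may already have your result.

Finally, 72 hours may be too late if the mutants merely start slowly or lesions have reached the leaf edge. Image at 24, 48 and 72 hours, and score the proportion of drops that spread separately. Fifteen minutes of darkness is probably fine if healthy areas read about 0.8.

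Take caliper measurements too. If both methods show overlap in the paired design, the mutants may simply be normally virulent in this pepper assay. If they affect oxidant detoxification, try attached pepper and bean leaves before ruling out a defect, since one host or a detached leaf may hide it.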